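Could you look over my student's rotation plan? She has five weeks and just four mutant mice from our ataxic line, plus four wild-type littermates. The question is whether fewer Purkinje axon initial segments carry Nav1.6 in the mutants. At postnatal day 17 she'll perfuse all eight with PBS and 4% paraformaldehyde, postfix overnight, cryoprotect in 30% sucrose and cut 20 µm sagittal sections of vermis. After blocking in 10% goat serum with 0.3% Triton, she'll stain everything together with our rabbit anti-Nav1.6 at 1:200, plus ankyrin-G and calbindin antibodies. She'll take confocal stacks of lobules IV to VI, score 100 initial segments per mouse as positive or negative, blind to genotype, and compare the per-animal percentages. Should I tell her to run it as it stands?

Let's start with what happens to the channel when we fix the brain. Formaldehyde crosslinks the dense protein scaffold of the initial segment, and sodium channel staining there is often sensitive to this. After 4% perfusion and an overnight postfix, Nav1.6 could be present but inaccessible to our antibody. Triton won't undo that, and antigen retrieval may rescue it only partly. Our antibody might tolerate these conditions, but nothing stated shows that it does, and we would be committing all eight animals before finding out.

Would the other stains warn us? Calbindin tolerates strong fixation, and ankyrin-G can remain visible when channel staining has faded, so the sections could look convincing. Blank wild types would reveal a failure, but too late. Partial masking would be harder to spot, because our positive or negative score could turn small differences in fixation into apparent channel loss. Staining together and scoring blind wouldn't correct that.

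The later steps worry me less. Sucrose protection and 20 µm sagittal sections suit Purkinje cells, and confocal stacks let us recognize cut segments. Calbindin and ankyrin-G identify the segments independently of Nav1.6. The channel should be detectable by day 17, with littermates controlling for age. Four mice per group will reveal only a fairly large effect, but comparing per-animal percentages is correct.

So I wouldn't run it unchanged. Masking is only a risk, but I'm confident it justifies one of her five weeks. We should first use spare wild-type pups of about the same age to compare her protocol with a light fixation, say 1 to 2% paraformaldehyde and a 30 minute postfix, then use whichever labels initial segments clearly. If the study mice reach day 17 before that result is in, we should give all eight the light fixation.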